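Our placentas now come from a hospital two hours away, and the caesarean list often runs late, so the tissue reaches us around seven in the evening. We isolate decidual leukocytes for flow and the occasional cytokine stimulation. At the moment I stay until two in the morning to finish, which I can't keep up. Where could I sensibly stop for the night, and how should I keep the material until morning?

I'd stop before the digest. On arrival, dissect the decidua, wash off the blood and refrigerate the pieces, which should get you home by about half past eight. Lymphocytes generally tolerate a night in cold tissue well.

Keep the pieces around a centimetre across, with basalis and parietalis separate, in five to ten volumes of RPMI with HEPES, 10% FCS and antibiotics. Store them in closed tubes at 4°C, away from the back of the fridge where they might freeze. In the morning, rinse, mince and digest as usual, with DNase I at 50 to 100 µg/ml, aiming to start within 18 to 20 hours of delivery. Keep any matched blood in heparin at room temperature and process it alongside.

Expect some loss of yield. Granulocytes keep poorly, and macrophage phenotypes and activation markers can drift. If those matter, digest that evening, then stain with viability dye and surface antibodies, fix, wash and acquire the next day. If your mornings are busy, another option is to digest, wash and filter, then keep the suspension in complete medium at 4°C, leaving the gradient until tomorrow. Just never leave cells in enzyme or gradient medium overnight.

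For stimulations, rest the isolated cells for one to two hours at 37°C first, and include an unstimulated control. If that makes the second day too long, rest them overnight at one to two million per ml, doing the same for every donor.

Before switching, split two or three placentas, processing half immediately and half the next morning. Compare viable yield per gram, subset frequencies and cytokine responses, so you know whether old and new data can be pooled. Record the delivery and digest times for each, and ask the hospital to send the placenta chilled, since warm hours in transit may cost more than the night in the fridge.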